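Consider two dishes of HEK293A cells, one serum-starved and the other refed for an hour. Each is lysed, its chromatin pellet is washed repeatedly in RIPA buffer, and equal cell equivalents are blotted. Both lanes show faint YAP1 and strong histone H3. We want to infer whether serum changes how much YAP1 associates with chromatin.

Concluding "no change" ignores extraction losses. Signal equals bound protein times the fraction retained. Histone retention approaches one, but YAP1 retention can approach zero, burying differences.

Therefore, raise retention before lysis. Crosslink intact cells with cleavable DSP (1 mM in PBS, 30 minutes, room temperature), then quench with Tris. Trapped YAP1 withstands 6 M guanidine, which removes most background, including actin. Extract, pellet, wash, cleave with DTT, and blot.

Localization alone usually needs only ordinary fractionation, verified by immunofluorescence. Because laboratories see differing losses, test yours by omitting DSP and imaging matched cultures.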